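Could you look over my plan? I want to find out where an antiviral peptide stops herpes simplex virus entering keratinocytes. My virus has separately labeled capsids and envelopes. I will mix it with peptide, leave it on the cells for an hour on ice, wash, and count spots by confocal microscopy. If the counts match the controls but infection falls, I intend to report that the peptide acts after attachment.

Counting on ice is customary, but it may miss an attachment defect in warm cells. The decoy PDGFR-alpha-Fc halves the cytomegalovirus that fibroblasts retain at 37°C, yet seems, on thin and unmatched evidence, to spare cold binding. For your peptide, compare 20 and 90 minutes on ice with 20 minutes at 37°C, using one stock and dose. Fix immediately, keeping a duplicate warm set another 100 minutes with peptide present. Count all particles, and separately score envelope-free capsids as penetrated. Report a purely post-attachment block only if warm and cold binding both match their controls.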